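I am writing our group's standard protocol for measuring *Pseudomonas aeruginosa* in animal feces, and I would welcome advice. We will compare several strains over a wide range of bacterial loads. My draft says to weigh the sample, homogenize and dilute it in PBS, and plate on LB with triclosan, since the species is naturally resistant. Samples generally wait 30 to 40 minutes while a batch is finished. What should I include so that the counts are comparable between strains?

Change the plates to Vogel–Bonner minimal (VBM) agar without triclosan. This matters more than anything else in the protocol. Natural resistance is not dependable after about 30 minutes in PBS: the bacteria stay alive, yet far fewer may grow on LB-triclosan. One strain can be counted correctly while another comes out low by an order of magnitude, which would read as poor colonization. VBM relies on what the organism can metabolize and avoids this loss.

If you must keep your present plates, take PBS out entirely and do all washing, homogenizing and diluting in LB broth. Keep the tubes cool and move fast, since broth supports growth. This is known to preserve counts from pure cultures, but you would have to verify it in feces.

I would write the rest like this.

1. Qualify every strain first. Take three independent cultures through both LB and PBS, including the full batch wait at your working temperature. Count on selective agar and plain LB, and accept a liquid and agar whose selective-to-plain ratio is about one. A control that never sits in PBS will miss the problem.
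2. Run feces from uninoculated animals to show that background organisms are held down.
3. Disperse each weighed sample in 1 mL, carry 20 µL into 180 µL for each dilution, and plate several levels.
4. Report CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).
5. Require neighboring dilutions to differ about tenfold. Repeat any series that drops from a lawn to almost nothing on VBM.

Leave correction factors out, because the loss seems to depend on plating density as well as strain. Do not assume that saline is safe, since nobody knows the mechanism. Commercial Pseudomonas isolation agar appears less affected despite containing more triclosan, but the evidence on all of this is thin, so put any substitute through step 1.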